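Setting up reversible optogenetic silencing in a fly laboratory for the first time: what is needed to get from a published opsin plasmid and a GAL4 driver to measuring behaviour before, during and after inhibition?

I would use GtACR1, a green-light-gated chloride channel that silences quickly and reversibly. Check Bloomington first, since existing UAS stocks will save you two to three months. Otherwise, clone the fluorescently tagged opsin into a UAS-attB vector such as pJFRC7 (20×UAS), sequence it, order phiC31 injection into attP2 or attP40, and balance the transformants. If your opsin carries added membrane-trafficking and ER-export signals, start with the weaker pUAST-attB (5×UAS), since it reaches the surface more efficiently and too much can disturb behaviour before any light.

Cross to your driver at 25°C in darkness and confirm expression. Feed adults 0.5 to 1 mM all-trans-retinal for three days in foil-wrapped vials, and handle them under dim, deep red light.

You need a shallow arena, 850 nm backlighting, a camera with an infrared-pass filter, 530 nm LEDs, an Arduino for timing and a power meter. Start around 10 µW/mm² at the fly, test roughly 2 to 50, and use the lowest effective intensity.

Allow 30 minutes after transfer, avoiding CO2 that day. Record 30 seconds of baseline, 10 seconds of continuous light and 60 seconds of recovery, repeated five times in 20 to 30 flies per group. Track with FlyTracker or SLEAP, treating each fly as one replicate. Flies see green, so give both parental controls and no-retinal siblings identical illumination, and check that your experimental flies match them at baseline.

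For inhibition lasting hours, temperature-sensitive Shibire is a better choice. Before any real experiment, test the rig with a motor neuron driver such as OK371, which should make flies collapse and promptly recover.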